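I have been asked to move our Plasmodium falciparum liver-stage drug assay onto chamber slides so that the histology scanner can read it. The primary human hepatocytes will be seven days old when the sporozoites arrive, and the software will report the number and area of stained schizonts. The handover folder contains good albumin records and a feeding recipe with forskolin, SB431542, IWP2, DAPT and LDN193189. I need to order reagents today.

Those albumin records cannot tell me how parasites will fare. This recipe preserves hepatocytes, yet will probably yield fewer, smaller schizonts than B27 medium alone, although three of its components help separately. I will give separate chambers serum-free Williams' E with B27, either plain or with one additive: 0.5 µM IWP2 for size, 10 µM SB431542 for number, or 5 µM DAPT for both. Schizont measurements will decide. Since benefits need not add up, any blend must outperform both the plain medium and its strongest component, with donor and sporozoite batch matched.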